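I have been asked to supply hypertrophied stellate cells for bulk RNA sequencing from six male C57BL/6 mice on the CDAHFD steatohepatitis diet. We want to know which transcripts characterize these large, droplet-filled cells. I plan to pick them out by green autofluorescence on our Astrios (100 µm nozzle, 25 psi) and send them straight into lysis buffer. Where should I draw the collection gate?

Most people would first take the green events with the highest side scatter, expecting granularity to mean droplets. But those mostly come out opaque, with diffuse fluorescence and no discrete droplets. I can expect roughly a quarter to be intact, versus roughly half at medium scatter. My best guess is that the opaque cells are damaged or dead, though they could be alive. Both kinds are bright green, so a purity check won't warn me, and lysis would destroy the visible evidence.

I need to look before I lyse anything. On the day of isolation, I'll sort a little of the medium and high bands into culture medium. I'll score both, plus an unsorted aliquot, by phase contrast with trypan blue. Even the better band will contribute material from many opaque cells, so I'll record the intact fraction for each mouse.

If the medium band is clearly more intact, I'll cap side scatter and make the libraries from that band. If it isn't, I'll take all the bright cells.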